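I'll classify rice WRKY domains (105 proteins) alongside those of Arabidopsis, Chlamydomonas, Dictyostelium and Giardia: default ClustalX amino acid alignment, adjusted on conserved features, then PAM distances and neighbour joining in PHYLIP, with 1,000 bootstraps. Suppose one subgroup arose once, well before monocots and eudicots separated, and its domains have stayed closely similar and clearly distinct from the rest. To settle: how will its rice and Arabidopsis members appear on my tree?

I start with an ancestral domain that already existed before monocots and eudicots separated. Both lineages inherited it, and each may since have duplicated or lost copies. If the descendants remain similar to one another and distinct from other WRKY domains, a rice member should be closer to an Arabidopsis member than to rice domains from other subgroups.

When I extract the domains, I leave the rest of each protein behind and keep only about 60 residues, several nearly invariant. Could that discard too much signal? It would matter if the subgroup differed from its neighbours at only one or two sites, but here it is clearly distinct. The short length should mainly cost me resolution within the subgroup. At alignment, the WRKYGQK motif and zinc-binding residues give me good anchors, so ambiguous gaps are unlikely to displace whole members.

Next I reduce the alignment to PAM distances and join neighbours. Could the grouping come from that algorithm, or from using amino acids? For that, distance errors would have to rival the separation between this subgroup and the rest. Small distances within a group and large ones outside it are just what neighbour joining handles well. Nucleotides would add largely saturated synonymous sites and rice's GC bias, so amino acids are the sensible choice. The divergent Giardia and Dictyostelium sequences might disturb the deep branches, but are unlikely to break up a tight cluster. Bootstrapping then resamples columns, and several shared distinguishing residues should recover that cluster in most replicates.

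I therefore expect the subgroup's rice and Arabidopsis members to form one clade containing both species, separate from the other subgroups and probably well supported. Inside it, older duplications may give mixed rice and Arabidopsis branches, while later ones may give small single-species clusters, with weaker support for the exact branching order.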